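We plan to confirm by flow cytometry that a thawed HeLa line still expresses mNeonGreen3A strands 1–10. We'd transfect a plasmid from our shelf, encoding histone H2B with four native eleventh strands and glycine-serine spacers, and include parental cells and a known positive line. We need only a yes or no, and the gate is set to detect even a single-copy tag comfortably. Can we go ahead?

Your probe strings together several partly hydrophobic segments, and sticky units held close often contribute less than their number suggests. That does apply to this strand. Four native copies are only about 1.3 times as bright as one, probably because they associate. Anyone relying on the extra brightness would need to trim the last three residues from each repeat and screen aspartate-ended arrays.

To mislead you, though, the shortfall would have to push positive cells below the gate. Yours already catches a single tag, and the array gives about that much signal or slightly more. Cells lacking the large fragment will stay dark however the repeats behave. Your answer is the same either way, so use the plasmid you have and run the test as planned.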